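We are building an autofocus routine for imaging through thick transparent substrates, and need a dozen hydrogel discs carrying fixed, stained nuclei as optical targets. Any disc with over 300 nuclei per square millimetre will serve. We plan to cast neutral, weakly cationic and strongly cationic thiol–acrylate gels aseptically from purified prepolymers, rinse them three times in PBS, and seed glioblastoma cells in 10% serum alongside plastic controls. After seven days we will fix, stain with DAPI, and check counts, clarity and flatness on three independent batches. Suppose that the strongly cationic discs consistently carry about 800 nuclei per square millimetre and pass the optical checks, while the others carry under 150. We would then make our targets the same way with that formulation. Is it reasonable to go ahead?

The requirement is a dozen clear, flat discs with more than 300 nuclei per square millimetre. The question is whether anything that accompanies strong cationic charge could defeat that use.

Charge may increase adsorption of serum proteins, alter stiffness or swelling, and hold cells electrostatically. These effects would confound a claim about why the cells are more numerous, but no such claim is being made. Strongly cationic surfaces can also damage membranes, so some of the counted nuclei might belong to cells that died before fixation. That would matter in a study of growth or biocompatibility. An autofocus routine, however, needs only stained objects at the surface, and the counts are taken after fixation and staining, when loosely held cells have already had the chance to wash away.

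Leached material or contamination could in principle affect the cultures. Purified prepolymers, rinsing and aseptic casting make both less likely, and any toxicity has evidently left enough nuclei. Microbes would also be hard to mistake for glioblastoma nuclei, given the difference in size.

The optical consequences have a more direct route to the result. A charged gel might swell unevenly, become hazy, or bind stray DNA and raise the DAPI background. Yet clarity and flatness are checked on the finished, stained discs, and the nuclei are countable. Crowding could produce several focal planes, but 800 nuclei per square millimetre allows about 1,250 square micrometres per cell, which is compatible with a single layer. Nothing reported suggests piling.

Finally, one fortunate casting cannot reasonably explain agreement across three independent batches. The density is more than two and a half times the threshold, and production will use the same procedure as the trial, so the tested object is effectively the product. The poor showing of the other formulations needs no explanation for this purpose.

Confidence is high that the targets will serve. It is reasonable to go ahead and make the twelve discs with the strongly cationic formulation as planned.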